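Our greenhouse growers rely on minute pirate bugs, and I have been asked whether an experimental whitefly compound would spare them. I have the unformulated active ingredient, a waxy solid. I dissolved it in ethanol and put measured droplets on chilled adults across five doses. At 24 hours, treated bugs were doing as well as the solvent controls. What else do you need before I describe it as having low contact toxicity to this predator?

I would need the same doses repeated with 0.01% Tween-80. Ethanol can dissolve a lipophilic ingredient without delivering it effectively, making it look an order of magnitude less toxic, or more. Growers' products usually include adjuvants, so your result could give false reassurance.

Mix one part 1% (v/v) Tween-80 in ethanol with 99 parts ethanol. Check that this vehicle alone kills fewer than 10% of the bugs. That matters because the recommendation comes from narrow experience with psyllids, and the best level for your predator is unknown.

Use this mixture for the stock, all dilutions and the control. Run your original preparation and its control beside it, keeping droplet volume equal. Allow about ten adults per dose in each of three cohorts. After 24 hours, subtract the matching control's fraction dead from each treated fraction, then divide by the control's fraction surviving.

Toxicity seen only with Tween-80 means that the first test was limited by formulation. If both remain negative, go on to higher doses or the intended product's adjuvants. Name the vehicles and doses in your conclusion.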